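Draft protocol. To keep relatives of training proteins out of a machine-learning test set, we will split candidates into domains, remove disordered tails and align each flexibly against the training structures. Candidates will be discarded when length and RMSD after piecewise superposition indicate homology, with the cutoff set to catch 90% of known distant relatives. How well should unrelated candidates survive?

Comments. Similarity is judged here after parts have been moved independently. That erases differences of assembly, so things that merely share components can appear alike.

Unrelated domains share short backbone fragments, and bending greatly lowers their RMSD. At your fixed sensitivity, expect to discard valid test domains needlessly and to overestimate the overlap with training. Penalizing bends won't cure this. Keep the flexible matching, but measure RMSD from one rigid fit:

1. Save the N matched residue pairs and drop the fragment transformations.
2. Retrieve their Cα positions from the unbent structures.
3. Center both sets, fit one rotation, and calculate RMSD without rejecting outliers.
4. On labeled pairs, tune RMSD − mN and its cutoff to spare the most unrelated domains while catching 90% of relatives.
5. Discard candidates scoring below that cutoff.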